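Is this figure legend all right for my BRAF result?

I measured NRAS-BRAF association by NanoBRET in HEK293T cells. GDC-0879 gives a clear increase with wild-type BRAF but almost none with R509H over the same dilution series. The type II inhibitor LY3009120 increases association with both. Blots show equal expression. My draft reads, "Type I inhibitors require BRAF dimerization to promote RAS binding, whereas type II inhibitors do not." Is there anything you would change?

Best answer: I would hold back both claims, especially the first. R509H itself reduces type I affinity, by something like fivefold, while largely leaving type II affinity alone. Your GDC-0879 wells may therefore contain less drug-bound BRAF, which a blot cannot reveal.

That estimate comes from limited work on isolated domains, so get your own. Use TR-FRET tracer displacement with both drugs on purified wild-type and R509H domains, avoiding ligand depletion. Measure tracer Kd on each, then use Ki = IC50 / (1 + [tracer]/Kd). If GDC-0879 binds more weakly, take your cellular series correspondingly higher.

For the second claim, measure BRAF-BRAF BRET at the same doses. Type II inhibitors can still pair up R509H, so your mutant may never have been monomeric.

Compare fold changes in Ki and both EC50s, along with unscaled amplitudes. Either claim needs preserved binding and absent dimers for that drug. Higher basal association with E586K would support a contribution from dimers, though not necessity. For now, write, "R509H reduced the GDC-0879 response; whether dimerization is required remains unresolved."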